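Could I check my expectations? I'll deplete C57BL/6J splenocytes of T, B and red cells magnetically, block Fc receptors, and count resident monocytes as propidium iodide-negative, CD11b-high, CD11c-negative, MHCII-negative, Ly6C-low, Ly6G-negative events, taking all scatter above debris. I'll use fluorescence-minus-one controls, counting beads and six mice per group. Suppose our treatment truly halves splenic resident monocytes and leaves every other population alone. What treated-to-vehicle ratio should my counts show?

I need to work out what else occupies this gate, because the ratio will be 0.5 only if essentially everything counted is a resident monocyte. Depletion removes T, B and red cells, and the markers exclude neutrophils, classical monocytes and most dendritic cells. Eosinophils, however, survive the depletion and are CD11b-high, largely CD11c-negative, MHCII-negative, Ly6G-negative and low to intermediate for Ly6C. Their high side scatter would give them away, but I am accepting all scatter above debris. Fluorescence-minus-one controls cannot help, since their staining is real.

Are there enough to matter? As a rough estimate, a spleen of 100 million leukocytes holds several hundred thousand to a million eosinophils and a few hundred thousand Ly6C-low monocytes, some of which express enough CD11c to be excluded. To keep the ratio below 0.55, contaminants would have to make up under a tenth of the gate, whereas I expect half or more. With 300,000 of each, the count falls from 600,000 to 450,000, a ratio of 0.75. With three eosinophils per monocyte, it is about 0.88.

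Mature NK cells could also enter, although their generally lower CD11b makes them a smaller concern with a tight gate. Any that do would push the ratio further towards one.

I would therefore expect roughly 0.75 to 0.9 rather than 0.5, with the exact value depending on your eosinophil numbers. To recover the true halving, I would exclude Siglec-F-positive, high-side-scatter and NK1.1-positive events, and confirm that the remainder express CD115, keeping the cells cold to preserve that marker.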